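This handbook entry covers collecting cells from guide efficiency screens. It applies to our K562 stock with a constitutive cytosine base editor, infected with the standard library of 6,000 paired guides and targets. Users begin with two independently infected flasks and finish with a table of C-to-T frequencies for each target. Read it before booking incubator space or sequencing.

1. Schedule the main pellets for days 10, 14 and 17. From roughly three weeks, editing and reproducibility can decline despite permanent edits and ample coverage, perhaps because weakly editing cells grow faster.
2. Sample days 3, 6, 21 and 27 too, because this timing has had little testing.
3. Choose consecutive days with editing near its peak and good correlation between flasks and days. Omit later days that deteriorate, since they bias estimates downward.
4. Pool those days within each flask to reduce counting noise, dividing summed edited reads by summed total reads per guide and position.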